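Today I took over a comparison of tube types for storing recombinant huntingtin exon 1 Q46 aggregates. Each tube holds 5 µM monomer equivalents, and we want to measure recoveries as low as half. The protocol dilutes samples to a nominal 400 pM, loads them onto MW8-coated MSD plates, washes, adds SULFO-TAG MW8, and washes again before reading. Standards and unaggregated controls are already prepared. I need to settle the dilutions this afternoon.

Is 400 pM too little? It would be if I were mixing donor and acceptor MW8 in solution for TR-FRET, which misses these aggregates below roughly 40 nM and calls for several hundred nanomolar. But this protocol captures them on a plate, washes, and reads electrochemiluminescence. That format detects down to a few tens of picomolar and covers about four log units.

Half of 400 pM is 200 pM, around ten times the expected limit, so the planned dilution stands. Raising the concentration greatly would only make the result less specific, because unaggregated protein can start contributing in the low nanomolar range.

I will resuspend each tube and make the 12,500-fold dilution in three steps of 50-fold, 50-fold and fivefold, using the assay diluent. The standards, blanks and unaggregated controls go on the same plate as usual, and the standards will show whether our sensitivity matches that expectation. Recovery will be each tube's interpolated concentration divided by that of the reference aliquot.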